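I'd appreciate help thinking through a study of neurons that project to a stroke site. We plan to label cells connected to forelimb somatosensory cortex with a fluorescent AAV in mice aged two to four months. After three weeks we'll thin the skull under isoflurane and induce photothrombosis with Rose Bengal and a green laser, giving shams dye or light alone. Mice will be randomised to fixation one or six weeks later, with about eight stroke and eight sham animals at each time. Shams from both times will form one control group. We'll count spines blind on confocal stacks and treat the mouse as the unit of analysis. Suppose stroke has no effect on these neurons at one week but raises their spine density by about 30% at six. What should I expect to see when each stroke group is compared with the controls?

Let's follow one labelled neuron in a sham mouse. It takes up the virus and spends three weeks filling with fluorophore. It then experiences a short spell of anaesthesia, some drilling overhead and either dye or light, neither of which should cause a clot alone. Any disturbance from careful skull thinning should largely settle within days. From then on it gains and loses spines at nearly matching rates until we fix it, four or nine weeks after injection.

Is it in the same state at those two times? The mouse is roughly three to six months old at fixation, past the steep adolescent pruning and well short of old age. The neuron may be brighter at nine weeks, revealing a few more thin spines, but expression is usually strong by four weeks. Fluorophore toxicity could push the other way, though we wouldn't expect much at ordinary doses.

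Now let's size that up. With equal sham groups, the pooled mean sits halfway between them, so each comparison inherits about half of any drift. If sham density rose from 100 to 110, our control would be 105 and our stroke groups 100 and 143, giving about −5% and +36%. If it fell to 90, we would get about +5% and +23%. The pattern survives either way. To erase the late increase, sham density would have to fall by nearly 40% in five weeks, whereas a rough expectation for healthy adults is a few percent.

So we should expect the one-week stroke group to sit close to the controls and the six-week group to sit about 30% above them. Pooling is reasonable here and gives us about sixteen control mice. We can plot the two sham times with different symbols to show their agreement, and keep imaging and counting criteria the same throughout.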